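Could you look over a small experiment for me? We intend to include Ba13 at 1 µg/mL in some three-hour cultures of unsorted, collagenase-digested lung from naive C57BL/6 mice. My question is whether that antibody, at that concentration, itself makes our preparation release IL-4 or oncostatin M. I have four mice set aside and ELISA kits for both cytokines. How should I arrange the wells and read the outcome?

Go ahead with Ba13. The choice becomes a problem when people use it to ask whether a lung digest can respond at all. At 1 µg/mL it can leave cytokines at control levels in a preparation that responds to the anti-FcεRIα antibody MAR-1. You are asking about Ba13 itself, however, and no substitute can answer that. Labs get differing results with it, which is a good reason to measure its effect on your own cells.

1. Perfuse and mince the lungs, keeping each mouse separate.
2. Incubate for 45 minutes at 37°C in supplemented DMEM containing 1.6 mg/mL collagenase IV and 100 µg/mL DNase I. Draw the tissue through an 18-gauge needle at the 30-minute mark. Use the same digestion for your later cultures.
3. Pass the suspension through a 70 µm strainer and lyse the red cells. Record viability, basophils and other FcεRIα-positive cells by flow cytometry.
4. Seed a 96-well plate with one million cells per well in 200 µL of DMEM with serum.
5. For each mouse, prepare wells with Ba13 at 1 µg/mL, its matched isotype at 1 µg/mL, and medium only. Take the Ba13 from the lot you intend to keep using.
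6. Harvest the medium at 3 hours and run both ELISAs, confirming that the standards perform properly.
7. Compare each mouse's Ba13 wells with its own isotype wells.

A consistent rise over isotype means that Ba13 triggers release of that cytokine in your preparation. A flat result is an answer too, namely that this lot and dose cause no detectable release within three hours. It would not show that the basophils or their CD200R3 are incapable of responding, but you need neither claim. Run Ba13 against its isotype, and accept a negative result as the answer to your question.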